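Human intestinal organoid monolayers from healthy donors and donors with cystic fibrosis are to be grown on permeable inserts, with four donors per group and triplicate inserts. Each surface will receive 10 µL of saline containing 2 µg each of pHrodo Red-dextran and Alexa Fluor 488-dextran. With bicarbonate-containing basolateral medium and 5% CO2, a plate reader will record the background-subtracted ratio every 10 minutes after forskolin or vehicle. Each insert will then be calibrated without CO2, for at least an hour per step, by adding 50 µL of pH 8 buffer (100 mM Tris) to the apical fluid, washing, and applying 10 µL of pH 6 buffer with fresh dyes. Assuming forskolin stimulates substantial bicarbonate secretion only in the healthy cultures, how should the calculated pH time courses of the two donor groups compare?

The signal depends on how quickly bicarbonate accumulates. Assuming a 0.33 cm² insert and secretion of roughly 0.3–1 µmol/cm² per hour, 10 µL gains about 10–30 mM per hour before dilution by secreted fluid. Under 5% CO2, 5 mM corresponds to about pH 6.7, 25 mM to 7.4 and 50 mM to 7.7. Ten-minute readings should resolve this rise, and the ratio largely cancels volume changes.

One risk is that pHrodo Red flattens towards pH 8. Hiding the difference would require both groups to sit near that limit, but passive equilibration with the medium leads only towards 7.4. Compression of the healthy plateau is likelier, and a straight line between two calibration points will make absolute values approximate.

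Another is that the calibration buffers shift. The 5 µmol of Tris comfortably exceeds a few tenths of a micromole of residual bicarbonate, provided its pH is set at assay temperature. The pH 6 step is weaker: even at 100 mM, it holds only 1 µmol of buffer. Continued secretion could raise it by several tenths of a unit in stimulated healthy inserts, lowering their calculated baseline and stretching their rise. This could distort the size of the response, but cannot reverse it or create one from a flat trace. Bicarbonate-free basolateral medium during calibration would limit it.

Healthy cultures should therefore show a calculated pH rising above vehicle over tens of minutes, plausibly by several tenths of a unit, then levelling off. Cystic fibrosis cultures should stay close to their vehicle traces and finish lower, although both groups may drift initially as the saline equilibrates.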